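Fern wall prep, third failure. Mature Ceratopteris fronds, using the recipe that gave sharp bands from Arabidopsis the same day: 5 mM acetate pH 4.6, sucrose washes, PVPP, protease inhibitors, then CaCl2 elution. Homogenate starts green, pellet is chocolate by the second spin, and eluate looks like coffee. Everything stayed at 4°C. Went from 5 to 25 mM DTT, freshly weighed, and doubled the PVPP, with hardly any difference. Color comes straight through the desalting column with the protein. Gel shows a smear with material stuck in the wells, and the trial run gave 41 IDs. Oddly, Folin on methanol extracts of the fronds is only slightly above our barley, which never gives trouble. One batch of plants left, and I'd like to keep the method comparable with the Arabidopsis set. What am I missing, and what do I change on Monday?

I suspect enzymatic browning, with quinones coupling to your protein during homogenization. That would explain color surviving desalting, blocked wells and few IDs. You probably need a reductant that works in acid: at pH 4.6 almost no DTT is in its reactive thiolate form, whereas tris(2-carboxyethyl)phosphine (TCEP) stays active. Folin measures reducing capacity, so it says little about oxidase activity and misses wall-bound tannins.

On Monday, add 10 mM TCEP alongside 20 mM DTT and PVPP before breaking any tissue. Readjust to pH 4.6, since TCEP hydrochloride overwhelms 5 mM acetate. This limits browning in Marchantia but may not in a fern, so first grind about 0.5 g per condition, including your current buffer as a control, and watch the color for an hour. Light brown is fine, as the phenolics remain. If it still goes dark:

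- Boil one piece before grinding. If it stays pale, enzymes are responsible.
- Try 1 mM tropolone for polyphenol oxidase.
- Try catalase, around 1,000 U/mL, since thiol oxidation can supply peroxide to peroxidases.
- Combine both with 10 mM ascorbate replacing DTT, rechecking the pH.
- Try 5 mM sodium metabisulfite, in the hood, to trap quinones.

If even boiled tissue darkens, suspect tannins or iron complexes. Rapid lightening with EDTA points to iron.

Take the palest unboiled condition through to a gel before committing the batch. Then grind in liquid nitrogen, thaw directly into that buffer, and keep the additives through the early washes. Run Arabidopsis alongside, with and without them, to check comparability.

If nothing works, phenol extract the fresh eluate and precipitate with methanolic ammonium acetate, though this cannot undo crosslinks. Freeze the remaining fronds in portions so you get several attempts.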